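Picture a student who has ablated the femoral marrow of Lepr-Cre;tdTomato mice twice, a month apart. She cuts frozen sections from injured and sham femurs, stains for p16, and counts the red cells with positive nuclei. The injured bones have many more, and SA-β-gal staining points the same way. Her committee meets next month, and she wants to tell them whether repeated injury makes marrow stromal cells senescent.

Her first move should be to co-stain each marker with perilipin and LepR antibody, so that she can score adipocytes and stroma separately. Why? Repeated injury drives stromal cells to become fat cells, and those fat cells stay red. In this setting they are the likely carriers of both markers. With its thin rim and flattened nucleus, an adipocyte easily passes for the stromal cell next door.

So she follows each positive nucleus through a z-stack and calls its owner an adipocyte, a perilipin-negative LepR-positive stromal cell, or something else. For each mouse and class, she counts total and positive cells per marrow area. Dividing a class's positives by all positives tells her where the signal lies. Dividing them by that class's total gives its rate. She compares totals and rates with shams of the same sex.

More adipocytes at the same rate means the composition changed. To claim stromal senescence, she needs at least a higher rate within stroma. The evidence here rests on one injury model, so her own counts must decide.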